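Dear Mira,

A yeast biologist would naturally assume that equal doses of azide do equal things. Yet azide added straight to a growing culture slows particles inside the cells far more than the same dose given in glucose medium after a sugar-free wash. Direct addition probably acidifies the cells more, though nobody knows why washing protects them. A step that looks like housekeeping can decide how living material responds.

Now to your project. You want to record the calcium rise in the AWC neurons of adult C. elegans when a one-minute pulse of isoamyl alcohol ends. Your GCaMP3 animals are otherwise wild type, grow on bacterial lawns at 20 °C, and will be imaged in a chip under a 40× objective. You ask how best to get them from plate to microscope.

That journey is your equivalent of the wash. Whatever state an organism acquires just before a test can persist through it, however exact the stimulus. Your odor corresponds to the azide, and your calcium trace to the particle motion. Yeast cannot tell us the direction, but in worms, adults taken straight from food can give an essentially flat average after odor removal. The quickest transfer could leave you blaming a perfectly good indicator.

Time off food may therefore be a prerequisite for seeing the response. The mechanism is unknown and laboratories' results are mixed, so check it yourself. Hold separate groups on food-free plates for 0, 15, 30, 60 and 120 minutes, and image at least ten animals from each, including buffer-only switches. Choose the shortest interval that responds reliably, and keep it fixed, counting time in the chip.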